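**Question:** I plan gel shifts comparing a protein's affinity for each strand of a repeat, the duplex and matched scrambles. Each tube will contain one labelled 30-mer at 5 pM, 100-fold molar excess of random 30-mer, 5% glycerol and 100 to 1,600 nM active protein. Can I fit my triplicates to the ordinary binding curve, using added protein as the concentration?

**Best answer:** Unlabelled molecules outnumbering labelled ones can depress a signal when both need something scarce. In DNA-break labelling, for instance, natural nucleotides probably take ends away from fluorescent ones. In a gel shift with limiting protein, 100-fold random DNA can erase the band and make a selective protein look nonspecific.

Your protein isn't scarce, though. The random DNA totals 0.5 nM, against at least 100 nM protein. Even several proteins on every molecule would remove only a few percent.

Go ahead with the ordinary fit. Your panel already measures both strands, the duplex and scrambles directly, as a selectivity claim requires. For each replicate, fit fraction bound to P/(Kd + P), where P is added protein, and report preference as ratios of apparent Kd values.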